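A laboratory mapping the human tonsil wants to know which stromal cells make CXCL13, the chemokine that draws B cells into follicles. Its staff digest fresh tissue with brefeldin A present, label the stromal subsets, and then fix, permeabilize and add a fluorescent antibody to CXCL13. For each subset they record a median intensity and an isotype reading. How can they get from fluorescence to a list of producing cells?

An antibody applied to a permeabilized cell binds accessible antigen on both sides of the plasma membrane. The reading is therefore approximately

P = I + S + B₁,

where I is internal signal, S is surface signal and B₁ is background.

The isotype estimates B₁, so subtracting it leaves I + S. Brefeldin A raises I in secreting cells but does not remove S. Since CXCL13 binds heparan sulfate as well as its receptor, S may include protein made elsewhere and may differ between subsets. One equation cannot determine two unknowns, so a coated cell and a producing cell can give the same reading.

A second equation comes from the fact that antibody cannot enter intact cells, while cold suppresses uptake. Staining under those conditions gives

U = S + B₂.

It follows that

I ≈ (P − B₁) − (U − B₂),

and the surface fraction is (U − B₂)/(P − B₁).

These equations dictate the procedure. Expose the tissue to brefeldin A for about four hours, including digestion, and split each sample. Obtain U by staining cold, intact cells and afterward fixing and permeabilizing them. Obtain P by staining after permeabilization. Use one antibody, concentration and instrument setup so that the scales match, and measure each background separately. Insert each subset's medians, sample by sample, and compare subsets on I.

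Two assumptions remain. The first is that S is equal in both aliquots, although fixation alters staining. Test this by masking the surface with unlabeled antibody of the same clone before staining internally, which should leave roughly I above background. The second is that I reflects synthesis, although endocytosis contributes too. Test this by measuring CXCL13 transcript in each subset, and list as producers those where the two agree. Examine other compartments, including T cells, before declaring a main source.

The formula is an unvalidated approximation, motivated by a different chemokine in one tumor model. The measured surface fraction will show how much it matters in tonsil.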